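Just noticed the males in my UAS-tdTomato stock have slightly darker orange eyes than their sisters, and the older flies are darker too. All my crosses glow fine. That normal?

Yes, both are normal. The orange comes from the mini-white marker on the transgene, which only partly restores eye pigment in a white mutant background, so small differences in its expression are easy to see.

Males are often darker because mini-white retains some of the dosage compensation behaviour of the X-linked white gene. The effect is clearest with insertions on the X, but also occurs with autosomal ones, so it doesn't tell you which chromosome yours is on. Eye pigment also builds up after eclosion, which is why older flies look darker than newly emerged ones.

The shade isn't a readout of tdTomato brightness, and with your crosses glowing properly, you can keep flipping the stock as usual without selecting for darker flies.

If you ever use eye colour to distinguish one copy from two, compare flies of the same sex and age, ideally a few days old, because an older heterozygous male can look as dark as a young homozygous female. Balancer markers are more reliable for that job.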